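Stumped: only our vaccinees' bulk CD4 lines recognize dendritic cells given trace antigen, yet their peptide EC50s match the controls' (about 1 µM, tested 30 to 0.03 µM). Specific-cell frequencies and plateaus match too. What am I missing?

My best bet is a small, high-avidity subset in the vaccinees' lines. A bulk EC50 reflects the majority of responding cells, whereas trace antigen recruits only the most sensitive. A few percent responding at 1 nM would barely move the midpoint or plateau, and would already be saturated at your lowest dose, 30 nM.

Check your raw data for a low-dose signal above the no-peptide wells, which a fitted baseline could hide. Then extend the titration to about 1 pM on the same dendritic cells, using ELISpot with extra cells and replicates at the bottom, and changing tips at every dilution. Look for a tail or second step found only in vaccinees. To confirm it, sort the CD154-positive cells responding to trace antigen, clone them and compare their EC50s with clones from high-dose peptide.

If those clones have ordinary EC50s and your antigen is whole protein, they may recognize a naturally processed form or register of the epitope, while the controls mainly see free peptide. Titrating protein alongside length variants of the peptide would test that.

Alternatively, vaccinees may be responding to another epitope or a contaminant shared by the vaccine and your antigen. The sorted clones would then miss your peptide, and a mock preparation plus independently produced antigen would distinguish the two.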